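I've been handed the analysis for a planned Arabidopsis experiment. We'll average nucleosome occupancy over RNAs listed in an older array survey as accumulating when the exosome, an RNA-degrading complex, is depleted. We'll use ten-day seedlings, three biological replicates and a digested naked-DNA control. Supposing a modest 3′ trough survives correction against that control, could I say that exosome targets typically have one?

The obvious objection is the nuclease's sequence preference, but the naked DNA addresses that.

What bothers me more is that the group was labelled on one occasion and will be treated as uniform on another. Members that behave differently still count towards the mean. Cultured cells classed as dividing before a stress show the danger: many then enter rest, survive better, and raise the survival credited to dividing cells.

My stowaways would be listed RNAs that don't respond to exosome depletion in our seedlings. In yeast, about a fifth of array-defined cryptic unstable transcripts go unconfirmed, and they dominate the average's 3′ dip, probably through misclassification. I can only suspect the same in plants, but I could be assigning a minority's trough to everyone.

I'll request replicated, strand-specific RNA-seq from matched control and exosome-depleted seedlings, and retest every entry. I'll start with a sustained twofold increase, try nearby cutoffs, and leave faint transcripts undecided. Then I'll plot confirmed and unconfirmed entries separately. I'll consider the trough a class feature only if the confirmed set retains it.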